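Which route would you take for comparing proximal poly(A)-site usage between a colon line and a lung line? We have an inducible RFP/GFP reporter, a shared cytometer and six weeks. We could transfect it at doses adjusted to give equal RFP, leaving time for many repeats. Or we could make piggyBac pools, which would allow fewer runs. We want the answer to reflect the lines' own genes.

Your choice changes the setting in which the probe works, and you want to carry its answer over to native genes in different cells. A probe outside its native setting can shrink the contrast between samples. Repetition won't help, since it only makes the shrunken estimate more precise. With free plasmid, you could end up confidently calling the colon and lung lines similar when they aren't.

Take the second route. A transient poly(A) reporter can blur a difference that the same construct reveals once integrated, although the evidence is still slim. Chromatin, elongation rate and copy number are all untested explanations, so you can't assume that equalising RFP fixes it.

Make three independent pools per line, both for the reporter and for a control missing the proximal site. Select for roughly two weeks, until an unselected culture transfected without transposase no longer lights up on induction. Read 48 hours after adding doxycycline, subtract each line's control log2(RFP/GFP), and use the spare weeks to check the direction against endogenous transcripts.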